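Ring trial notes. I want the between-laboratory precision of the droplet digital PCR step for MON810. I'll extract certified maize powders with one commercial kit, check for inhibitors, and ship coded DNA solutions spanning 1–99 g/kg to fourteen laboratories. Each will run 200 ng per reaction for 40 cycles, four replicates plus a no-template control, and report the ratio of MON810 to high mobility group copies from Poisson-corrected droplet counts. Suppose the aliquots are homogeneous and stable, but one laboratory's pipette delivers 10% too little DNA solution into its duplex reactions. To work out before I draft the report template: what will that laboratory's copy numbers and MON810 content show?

That laboratory should report about 10% fewer copies of both MON810 and high mobility group, with unchanged MON810 content. Both targets arrive in the same pipetted volume, so the factor of 0.9 cancels in their ratio.

The cancellation could fail if the targets were pipetted separately, or if the smaller input left too few MON810 copies to count. Duplexing rules out the first. For the second, 180 ng of maize DNA still contains roughly 65,000 haploid genomes, giving a few tens of MON810 copies per reaction even at 1 g/kg. Losing a tenth of the template raises the relative counting error by only about a twentieth, for example from 18% to 19% per well, and introduces no bias. Poisson correction accounts for the changed droplet occupancy.

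The simple expectation holds. Both copy numbers will run about 10% low, while the content will agree with the other laboratories within normal scatter, leaving between-laboratory precision essentially unaffected. The template should record both copy numbers and their ratio, with precision calculated from the ratio.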